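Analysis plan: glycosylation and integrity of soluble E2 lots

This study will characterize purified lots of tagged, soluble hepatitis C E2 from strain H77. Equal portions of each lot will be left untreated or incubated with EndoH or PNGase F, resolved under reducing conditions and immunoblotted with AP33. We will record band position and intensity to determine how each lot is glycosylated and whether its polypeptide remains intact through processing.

Taking AP33 intensity as the amount of E2 would lead us to fail sound lots for complete loss of protein. Despite having a glycan-independent epitope, AP33 yields no signal from this antigen on reducing blots after PNGase F treatment. Untreated and EndoH-treated samples stay detectable. We therefore specify an empty PNGase F lane as the anticipated outcome and will analyze each lot as follows.

1. The primary evidence for digestion and survival of E2 will be a Coomassie-stained gel of untreated, mock-digested and PNGase F-treated material. We will require the band at approximately 65 kDa to be replaced by one at approximately 35 kDa.
2. That gel will include a matched quantity of PNGase F without substrate. The enzyme migrates close to the product, so a 35 kDa band will be attributed to E2 only where it exceeds this control.
3. Two sets of the same three E2 samples will be transferred from a separate, unstained gel. One will receive AP33 and the other an antibody to the tag.
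4. A digested band detected through the tag alone will be scored as failed recognition by AP33, and the tag antibody will become our first choice for later digests. A product present in the stained gel but absent from both membranes will prompt a review of transfer. Loss of protein will be investigated when the stained gel also lacks the product.
5. EndoH lanes will be evaluated separately with AP33, taking the producer line into account. A faster smear is expected for suspension 293T CD81-knockout cells, and very little movement for 293-F cells.

The report may mention conversion of Asn-417 to aspartate, next to the AP33 contacts, as a candidate explanation. An empty lane cannot by itself distinguish that from inefficient transfer. Integrity will be judged from the stain and the tag blot, and no lot will be rejected for lacking an AP33 band after PNGase F.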